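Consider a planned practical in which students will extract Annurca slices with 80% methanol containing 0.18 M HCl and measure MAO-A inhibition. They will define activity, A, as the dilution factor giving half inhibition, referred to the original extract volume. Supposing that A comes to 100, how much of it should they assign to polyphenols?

This solvent carries over thaumatin-like protein, whose fraction inhibits MAO-A at low micromolar concentrations. Assuming contributions add, A = P + F, where P belongs to the polyphenol pools and F to the protein fraction. One reading cannot determine both.

Remove protein by gel filtration, confirm its band disappears, and measure fractional phenolic recovery, r. Assay the recombined pools beside the same crude batch, obtaining B. Assuming uniform phenolic losses, B = rP, so F = A − B/r, which may include accompanying polyphenols. Assign B/r to the polyphenol-containing fractions.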